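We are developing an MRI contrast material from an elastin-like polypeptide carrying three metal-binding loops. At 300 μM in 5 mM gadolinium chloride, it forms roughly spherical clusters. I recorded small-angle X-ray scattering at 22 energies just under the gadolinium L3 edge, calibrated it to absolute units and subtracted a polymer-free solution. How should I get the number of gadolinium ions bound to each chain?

The standard route is to fit a single chain–gadolinium composition throughout the sphere, but that treats any gadolinium chloride concentrated in the clusters as bound. Your polymer-free reference cannot cancel this salt, and the count could come out an order of magnitude high.

Split your energy series into nonresonant, cross and resonant curves. Then let the spheres contain chain·Gdₓ, a distinct GdCl₃ phase and water, with separate densities and volume fractions for the two solutes. If their number densities are a and b, the gadolinium density is g = xa + b. The contrast c is their combined electrons per unit volume minus those of the displaced water. Fit the three curves together as c², cg and g², each multiplied by the same absolute-scale, lognormal sphere function.

The number you want is x. Slightly more than three is credible if spare carboxylates are available.

Several divisions of the metal may fit equally well, so test how x responds to realistic parameter limits. This approach is not established for your polymer, so measure gadolinium by ICP-OES and chain concentration in washed clusters, and favor that ratio if the fit is ambiguous.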